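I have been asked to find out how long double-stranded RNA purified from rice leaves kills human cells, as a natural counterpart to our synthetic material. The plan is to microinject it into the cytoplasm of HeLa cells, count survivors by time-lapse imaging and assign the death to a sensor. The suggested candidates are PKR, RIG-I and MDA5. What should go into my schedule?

Every candidate on that list is cytosolic, so the delivery route has been allowed to exclude TRIF. Yet injected poly I:C needs this TLR3 adaptor alongside PKR to kill HeLa cells quickly and completely, while RIG-I and MDA5 are each dispensable. Natural long dsRNA kills just as fast, but its reliance on TRIF is unsettled. I'll borrow the poly I:C design to find out.

The essential experiment is to inject parental cells and PKR, TRIF and double knockouts, then track them for 12 hours. Poly I:C at 1 µg/µl will be my reference. With it, I expect inefficient killing without PKR, partial protection without TRIF and full protection without both. Testing PKR loss alone would give me a convincing but incomplete answer.

Next I'll separate the inputs, because TRIF signalling by itself looks almost harmless. PKR knockout cells expressing gyrase B–PKR will get vehicle, 10 nM coumermycin A1, 5 µg/ml poly I:C in the medium, or both agents. External RNA should kill few, PKR about half and the pair nearly all. Removing TRIF should abolish the synergy. Then I'll substitute the rice RNA in the medium.

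PKR makes the signal lethal at least partly by lowering cFLIP, so I'll blot both isoforms and cleaved caspase 8 at 3 hours. Knocking down cFLIP should sensitise cells to external poly I:C, and overexpressing it should partly rescue the combination.

I'll also inject after six hours in 20 µM chloroquine or 20 mM ammonium chloride, which reduce poly I:C killing, and stain stress granules to confirm that PKR still responds. Naming TLR3 must wait until its knockdown protects as much as TRIF knockdown. Before suggesting transfer into endosomes, I'll test leakage by expelling the same dose beside PBS-injected cells and scoring nuclear IRF-3.

The four genotypes get the first microscope booking.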